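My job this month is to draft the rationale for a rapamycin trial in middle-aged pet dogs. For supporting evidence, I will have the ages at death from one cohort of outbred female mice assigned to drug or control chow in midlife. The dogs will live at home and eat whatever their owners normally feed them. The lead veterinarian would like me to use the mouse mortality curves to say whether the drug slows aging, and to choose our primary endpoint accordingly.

All my mouse evidence will come from one cohort with one feeding and housing routine. That matters before I even consider the change of species. In genetically diverse female mice, midlife rapamycin can nearly double the fitted mortality doubling time in one cohort and leave it without significant change in another kept differently, while cutting hazard by about a quarter in both. A persuasive Gompertz slope could therefore give our proposal a premise that the next mouse cohort would not support.

I will work in this order.

1. I will draw Kaplan–Meier curves from the start of dosing and estimate the Cox hazard ratio with its interval. I will describe it as an average survival effect, since it does not measure aging rate.
2. If the veterinarian wants the parameters, I will fit h(t) = a × exp(bt) to each arm, counting t from first dose. The baseline is a, and the doubling time is ln 2/b.
3. As a reasonable screen, I will overlay the fitted lines on binned log hazards. I will then refit twice, once entering mice after the earliest 10% of deaths and once censoring the last 10% alive. If the lines miss or the slope's message changes, I will substitute hazard ratios by age alongside the curves. If they hold, both parameters go in with intervals, as a description of those mice.
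4. I will look for independent cohorts that can be analyzed from the same starting age, and estimate the between-cohort differences in slope and baseline effects. Counting significant results would not make that comparison. Only a recurring split would earn a label, limited to the conditions that produced it.

How the benefit would divide in dogs, if they benefit at all, is something dog data must answer. I will build the rationale on mouse survival and propose all-cause mortality as the primary endpoint.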